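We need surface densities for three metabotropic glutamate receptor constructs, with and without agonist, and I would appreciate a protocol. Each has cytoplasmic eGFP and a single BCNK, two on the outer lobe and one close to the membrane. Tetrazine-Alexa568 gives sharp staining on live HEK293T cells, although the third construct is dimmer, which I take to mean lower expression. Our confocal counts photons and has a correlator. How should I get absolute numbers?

Your largest potential error is the fraction of receptors carrying dye. Solution kinetics suggest half to all of them, but on live cells you should plan for about one in five at an exposed site. Labeling surges for 1-2 minutes and then proceeds over tenfold more slowly, so even an apparent plateau does not mean completion. Raising the dose, duration or temperature is unlikely to close the gap. Measure the fraction as follows.

1. Pre-chill the cells and stain with about 1.5 µM dye for 5 minutes on ice to limit uptake. Test cell tolerance before exceeding 1.6 µM.
2. React a separate dye aliquot with a 500-fold excess of BCNK for 30 minutes, since unreacted tetrazine quenches it.
3. Run fluorescence correlation spectroscopy on this solution and on soluble eGFP at your imaging settings. For each, brightness B = count rate/particle number.
4. Image 15-40 cells per condition in photon-counting mode, below detector saturation, and use the same membrane mask for both channels.
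5. Calculate N = mean counts/(pixel dwell time × B). Divide the eGFP value by 0.8 to include dark molecules.
6. Using that corrected value, report efficiency as N(dye)/N(eGFP). Density in equatorial sections is N(eGFP)/(πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.

Repeat this for every site with and without agonist. Both membrane proximity and bound ligand tend to reduce labeling, so your dim construct may be expressed perfectly well.

Confirm that cells lacking BCNK barely stain and that efficiency does not vary with expression. If you have a 1:1 fluorescent ligand, saturating the unmodified receptor should give 100% occupancy after correction for unlabeled ligand.

The one-in-five estimate rests on narrow evidence, and other labs' results are mixed. Let your own ratios decide whether it applies.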